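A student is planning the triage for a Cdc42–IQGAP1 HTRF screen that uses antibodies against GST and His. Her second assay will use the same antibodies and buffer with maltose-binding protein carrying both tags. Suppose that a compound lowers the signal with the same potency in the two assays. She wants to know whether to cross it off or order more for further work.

**Question 1. When is it a mistake to reject a hit for lowering the signal from a single protein carrying both tags?**

It is a mistake when that protein is Cdc42 itself and there are no data on the tags alone. Some compounds that reduce co-immunoprecipitation of native Cdc42–IQGAP1 also lower the signal from dual-tagged Cdc42, while leaving His-GST unchanged. They may be binding the Cdc42 part of the fusion, although specific binding has not been established. In that setting, you would titrate hits against dual-tagged Cdc42 and His-GST, each at 100 nM under matched conditions. You would keep those that spare His-GST, and test any that lower only the Cdc42 control for selective binding to GST-free Cdc42.

**Question 2. Does that concern apply to this student's compound?**

No. Her second assay uses maltose-binding protein, which is unrelated to either partner. Those wells contain neither Cdc42 nor IQGAP1, yet the compound is just as potent there. Its effect therefore needs neither protein. The assays share their tags, antibodies, buffer and optical readout, and an effect on one of these, or on proteins in general, is enough to explain both curves. She does not have to identify the mechanism to make her decision.

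**Question 3. What should she do, and in what order?**

First, she should normalise each dose response to its own vehicle wells, since the two assays may give different starting signals. Second, she should overlay the curves to document that they fall over the same concentration range. Third, she should record the identity of the control protein beside the result, so that a later reader can see that it contained no target. An additional His-GST plate or a Cdc42 binding experiment is unnecessary for this decision. She should cross the compound off as nonspecific and order no more.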